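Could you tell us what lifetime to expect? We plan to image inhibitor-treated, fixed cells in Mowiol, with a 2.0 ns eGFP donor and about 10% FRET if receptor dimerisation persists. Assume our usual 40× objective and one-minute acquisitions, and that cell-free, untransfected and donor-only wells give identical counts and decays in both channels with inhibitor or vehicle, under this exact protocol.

Drug treatment raises the possibility of a second substance contributing to the reading, much as unidentified ultraviolet absorbers can make spores seem to contain dipicolinic acid that they lack. Dynasore does this: its fluorescence can survive processing and lower apparent eGFP lifetime to about 0.7 ns, mimicking FRET that a matched reference cannot correct. That is why new drugs get blanks and an anisotropy cross-check.

The artefact needs extra photons, though, and on your assumptions this inhibitor supplies none, inside cells or between them. No correction is needed. Use the ordinary donor-only reference in each row, and expect about 1.8 ns if dimerisation persists, or 2.0 ns if it is abolished.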